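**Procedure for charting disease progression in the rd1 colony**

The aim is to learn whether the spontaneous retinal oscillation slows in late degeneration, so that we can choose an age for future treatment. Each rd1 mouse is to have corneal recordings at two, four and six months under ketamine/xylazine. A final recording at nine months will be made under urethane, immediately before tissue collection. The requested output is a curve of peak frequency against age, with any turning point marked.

The usual approach is to join all four visits with one curve, but here the last visit changes the anaesthetic along with the age. In adult rd1 mice, the corneal rhythm is roughly 10-15 Hz and 5 Hz wide under ketamine/xylazine, and near 7-8 Hz and about 1 Hz wide under urethane. The switch alone could draw a convincing late decline and lead us to the wrong treatment age.

1. **Use ketamine/xylazine at every visit, including the last.** Give 87.5 mg/kg ketamine and 10 mg/kg xylazine intraperitoneally. Holding the drug constant is what allows a change to be read as ageing.
2. **Keep the sessions alike.** Finish within about an hour and record at a similar time after induction. Log each 10% ketamine top-up, because depth fluctuates with them. Add no benzodiazepine, since diazepam shrinks and narrows the peak.
3. **Record in darkness, with heartbeat and breathing logged.** A peak that follows either is an artefact. Include a healthy mouse of each age, as shared peaks are not specific to degeneration.
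4. **Fit each recording afresh.** Average the spectra of five-second epochs, then model log power as a background plus Gaussian peaks. A fixed narrow window could lose a moving peak.
5. **Plot each mouse's centre frequency against age.** Under ketamine/xylazine, expect a rise from around 10 Hz in young rd1 mice to around 14 Hz at six months. Let the nine-month measurement show what follows.
6. **Keep any urethane data on a separate plot.** Do not subtract a standard offset, because the gap at nine months need not equal that in younger adults. If urethane is essential, compare a few matched nine-month-old mice and a healthy control under each drug before transferring any values.
7. **Name the anaesthetic on the figure.** How closely either drug reflects the awake rhythm is unresolved. Mark a turning point, and choose the treatment age, from the ketamine/xylazine series alone.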